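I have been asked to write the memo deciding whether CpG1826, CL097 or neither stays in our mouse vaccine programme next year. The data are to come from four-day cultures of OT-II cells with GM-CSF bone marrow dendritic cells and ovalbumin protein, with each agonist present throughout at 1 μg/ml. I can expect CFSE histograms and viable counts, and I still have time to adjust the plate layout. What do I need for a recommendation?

A rushed memo would say "neither" and throw away CpG, which does boost expansion in mice. These agonists suppress proliferation in this system so thoroughly that I should expect essentially undivided cells with both.

So I will change the layout. I will keep 1×10^5 dendritic cells, 5×10^5 labelled T cells and 25 μg/ml ovalbumin, with or without agonist. Each condition then gets four versions: vehicle, 40 μM L-NMMA against nitric oxide (NO) synthase, 10 μM indomethacin against cyclooxygenase, and the combination. I also want drug-free wells with 0.1 μM ovalbumin peptide as the antigen, where CL097's greater suppression becomes visible.

On day four I need nitrite and prostaglandin E2 (PGE2) as well as CFSE and counts. The drugs boost antigen-only wells, so my comparisons must stay within each version. All four go in the memo.

Is this sure to work? No. The combination restores the most proliferation, but I cannot count on complete recovery or a correct ranking. Over two weeks, starting from 5×10^3 T cells, the drugs synergise only with CL097, which is the weaker adjuvant in animals.

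Nor is it settled that both pathways need blocking, as the L-NMMA dose might be too small. Before removing either drug, I would titrate an inducible NO synthase inhibitor to background nitrite, making sure PGE2 stays high and antigen-only division holds. Recovery of most proliferation there, with leftover nitrite under L-NMMA, would move me to full NO blockade alone. Good recovery only with the pair means keeping both. No recovery means relying wholly on mice.

The funding decision needs animals in any case. I will request OT-II recipients immunised with 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, plus no-agonist controls, all without inhibitors. Day-four nodes will not tell the agonists apart. I will base the memo on day-eleven splenic OT-II counts and state the regimen it covers.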